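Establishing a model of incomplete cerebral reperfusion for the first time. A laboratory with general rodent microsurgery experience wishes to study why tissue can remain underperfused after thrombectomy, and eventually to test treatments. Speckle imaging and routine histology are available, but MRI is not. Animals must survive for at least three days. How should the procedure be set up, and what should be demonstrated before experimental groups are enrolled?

Start with transient filament occlusion of the middle cerebral artery in mice, because abrupt withdrawal resembles thrombectomy and speckle works through the intact skull.

1. Allow 15 to 20 practice animals. Use silicone-coated filaments, about 0.21 to 0.23 mm for 25 g mice, with isoflurane, analgesia and feedback heating at 37°C.
2. Enter through the external carotid and reopen the common carotid afterwards, since leaving it tied itself limits reflow.
3. Pilot 30, 45 and 60 minutes in about six mice each, plus shams, requiring a flow drop of at least 70%.
4. Image at baseline, during occlusion, and at 15 minutes, two, 24 and 72 hours after withdrawal, under matched anaesthesia.
5. Provide warmth, mash and daily fluids, with predefined humane endpoints.

Before enrolment, demonstrate that the artery reopens while downstream tissue stays reproducibly underperfused. Speckle sees only superficial cortex, so confirm with intravenous fluorescent lectin in a separate early cohort, staining for platelets, fibrin and neutrophils. Inspect the skull base for haemorrhage or residual clot, both of which mimic microvascular failure. You should also have consistent infarcts, roughly 80% survival at 72 hours and variance estimates for sample size.

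Filaments block mainly mechanically, so flow may recover almost fully, leaving little to treat. If so, pilot 60 minutes with heat-blunted 6-0 nylon dipped repeatedly in 1 mg/ml aggregometry collagen and air-dried (about 5 µg each). Collagen activates platelets and can reduce reflow, but where it obstructs is uncertain, so recheck arterial patency and survival. Alternatively, try aged or hyperglycaemic animals. A thrombin or embolic model is better if clot fragments or thrombolysis become the main question.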